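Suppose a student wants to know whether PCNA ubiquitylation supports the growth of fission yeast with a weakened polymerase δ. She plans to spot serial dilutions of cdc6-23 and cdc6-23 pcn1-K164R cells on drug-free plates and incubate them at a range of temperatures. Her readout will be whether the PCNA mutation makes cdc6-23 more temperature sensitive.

**1. When does comparing normal PCNA with K164R give the wrong impression?**

It overstates the role of Rad18-dependent ubiquitylation in bulk replication and Polε binding. In undamaged fission yeast, K164R reduces both, while deletion of the Rad18 ligase reduces neither. Laboratories do not all agree, so anyone studying those traits should check wild type, K164R, rad18Δ and the double mutant, counting only shared defects that do not add together.

**2. Which detail settles the matter for this student?**

She is scoring the temperature sensitivity of cdc6-23. Deleting Rad18 increases that sensitivity just as K164R does, and combining the two adds nothing. For this phenotype, K164R already meets the conditions for standing in for loss of Rad18-dependent PCNA ubiquitylation.

**3. How should she proceed?**

She should match the cell densities, spot both strains on the same plates and include a permissive temperature to confirm equal loading. After repeating with independent cultures, she can read poorer growth of the K164R strain at intermediate temperatures in the usual way. She should run her two-strain experiment as planned.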